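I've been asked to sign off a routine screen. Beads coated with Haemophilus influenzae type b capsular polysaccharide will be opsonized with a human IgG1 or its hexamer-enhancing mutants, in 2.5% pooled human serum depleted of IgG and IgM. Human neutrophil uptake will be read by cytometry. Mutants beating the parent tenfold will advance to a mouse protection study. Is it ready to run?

Vaccinated donors would bring their own anti-capsular antibodies, but the depletion should take care of those.

I'm less comfortable with a pass mark set as a ratio in one species and applied to another. If the reference performs poorly only with the test's supporting proteins, the denominator is too small and every candidate is flattered.

Our reference is the parent, supported by human complement. With pneumococci, a wild-type anti-capsular IgG1 can barely work in human serum, yet drive uptake in mouse serum and protect mice, probably because the complement differs. I don't know that this capsule behaves alike, but our tenfold winners might have only a modest lead in animals.

I'll ask for one change first: a parallel plate with serum from the recipient mouse strain. We'll start at 2.5%, which works for pneumococci with human neutrophils, and titrate everything twofold from 8 µg/mL. That serum needs its own heat-inactivated control (56°C, 30 minutes) for each antibody. Unnormalized curves should expose any rise in the parent's activity, and we'll choose the mutants from the mouse plate.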